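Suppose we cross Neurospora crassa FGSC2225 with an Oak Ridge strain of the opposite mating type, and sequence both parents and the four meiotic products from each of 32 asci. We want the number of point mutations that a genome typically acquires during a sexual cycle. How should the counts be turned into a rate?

Start from where the mutations arise. Repeat-induced point mutation (RIP), their main source, acts in the two parental nuclei before fusion. If the Oak Ridge genome gains a mutations per cycle and FGSC2225 gains b, the expected total is T = 32(a + b).

The obvious estimate, T/64, therefore equals (a + b)/2. This represents a proficient genome only if both parents perform RIP. FGSC2225 shows very little even with a proficient partner, gaining around five mutations against a proficient average of roughly 135. With b so small, T/64 is close to a/2.

The total cannot separate a from b, so we need each mutation's origin. Assign it using flanking parental variants, counting it once per ascus. Then examine each parent's well-covered duplicated sequence for clustered C-to-T or G-to-A changes. Near absence across the asci is the criterion for exclusion, since even proficient strains have unequal totals.

With Oak Ridge's activity confirmed, report its own count divided by 32 as the proficient rate, and give FGSC2225's count divided by 32 separately.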